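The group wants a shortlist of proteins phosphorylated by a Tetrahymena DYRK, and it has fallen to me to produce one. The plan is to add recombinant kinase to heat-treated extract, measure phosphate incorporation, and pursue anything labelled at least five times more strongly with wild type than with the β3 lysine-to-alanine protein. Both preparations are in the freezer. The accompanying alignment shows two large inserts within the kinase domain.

My cutoff assumes that the comparison protein barely works. In such an atypical DYRK it might retain half its activity, leaving true substrates only twofold enriched and my shortlist empty. I can't know without testing. Before screening, I'll add activation-loop and catalytic-aspartate variants, measure everyone's initial rates at matched enzyme concentrations, and take forward a stable variant that reads close to a mock purification. Picking the strongest dominant negative would be no shortcut. That could well be the half-active protein, while the one I need might leave cells unchanged.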